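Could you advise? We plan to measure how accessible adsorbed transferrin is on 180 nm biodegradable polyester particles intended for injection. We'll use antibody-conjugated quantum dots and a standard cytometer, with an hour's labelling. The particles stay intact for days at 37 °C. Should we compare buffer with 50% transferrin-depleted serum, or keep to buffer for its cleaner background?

Degradation needn't trouble you, since an hour is short against days.

What matters is that your surface will work among abundant other molecules, and these can hide a site without removing it. Some tagged proteins run straight through the nickel columns meant to catch them, possibly because their tag is concealed.

Serum proteins may similarly conceal your transferrin, in which case buffer would flatter the formulation. On polystyrene and silica, even depleted serum leaves only about 5–20% of the signal, probably through loose screening. For polyester that is only a suspicion, so compare both.

Raise the particle concentration until side scatter clears a probe-only blank, giving many particles per event, and hold it there. Titrate in each medium, read unwashed and compare plateaus. If serum reads lower, check for leftover free transferrin and reorder the steps. Serum, washing, then labelling in buffer tests for lost epitopes. Labelling, washing, then serum tests for optical interference. Full signal in both points to hindered binding.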